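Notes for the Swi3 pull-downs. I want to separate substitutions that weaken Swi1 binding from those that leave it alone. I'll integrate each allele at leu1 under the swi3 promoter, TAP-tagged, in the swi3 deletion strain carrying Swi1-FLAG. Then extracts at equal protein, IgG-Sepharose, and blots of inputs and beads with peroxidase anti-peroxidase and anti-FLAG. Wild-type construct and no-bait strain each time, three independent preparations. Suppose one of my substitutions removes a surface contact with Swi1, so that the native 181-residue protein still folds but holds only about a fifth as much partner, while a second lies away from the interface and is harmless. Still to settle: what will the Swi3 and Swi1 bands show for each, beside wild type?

TAP adds roughly 20 kDa, about as much as Swi3 itself, so could it distort the comparison? Every allele carries the same tag at the same locus, so any general cost is shared with wild type, whose pull-down shows whether tagged Swi3 binds Swi1. To mislead me, the tag would have to replace the lost contact or selectively destabilise a mutant. Both proteins fold and nothing points to either effect, so there is no reason to retag.

Swi3-TAP should give similar bands for wild type and both mutants, in inputs and on beads. Swi1-FLAG should appear in every input, perhaps somewhat reduced where it lacks a bound partner, and the no-bait beads should show essentially neither protein. I'll compare bead Swi1 per unit of recovered Swi3 across the three preparations.

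The contact mutant should show a normal Swi3 band with a much fainter Swi1 band on the beads, roughly a fifth of wild type, or less if washing strips the weakened complex. The harmless mutant should match wild type for both bands.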